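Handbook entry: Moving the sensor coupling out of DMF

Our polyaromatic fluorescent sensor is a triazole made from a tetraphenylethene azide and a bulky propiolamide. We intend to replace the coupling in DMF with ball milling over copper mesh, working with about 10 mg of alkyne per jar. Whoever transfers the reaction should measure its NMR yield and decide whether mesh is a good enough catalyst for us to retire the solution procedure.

The customary first attempt is a few hours of milling over mesh alone, but for this coupling that gives only about a tenth of the theoretical product from a catalyst capable of high yields. Sodium ascorbate roughly triples the three-hour yield, although the copper is already metallic. Carrying on to eight hours with it more than doubles the yield again. Steps 4 and 5 therefore matter most to the result.

1. Verify the azide's stability to heat and impact, and free it of sodium azide. That salt forms explosive products with both copper and dichloromethane.
2. Weigh out mesh at eight times the mass of the alkyne, or 80 mg for 10 mg. Wash it with 1 M HCl, water and acetone to clean the surface, then dry it and cut 5 mm squares to fit the jar.
3. Charge a 1.5 mL steel jar with the mesh, five 3 mm balls, 0.025 mmol of alkyne, 1.5 equivalents of azide and 25 µL of dichloromethane. Hold these amounts constant so that batches can be compared.
4. Add 5.0 mg of sodium ascorbate (1.0 equivalent). Expect the mesh to come out etched as well as broken. The additive may free Cu(I) from surface oxides, or perhaps just helps grind the metal, but the gain in yield justifies it in either case.
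5. Mill at 30 Hz for 6–8 hours. Stopping at three forfeits much of the product even with ascorbate in the jar.
6. Extract the mixture, add a weighed internal standard and record the NMR spectrum. The standard lets you calculate yield relative to the alkyne charged.

Since retiring DMF depends on the best yield available, use the full eight hours with ascorbate, and adopt milling at this scale if that run matches the solution procedure.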